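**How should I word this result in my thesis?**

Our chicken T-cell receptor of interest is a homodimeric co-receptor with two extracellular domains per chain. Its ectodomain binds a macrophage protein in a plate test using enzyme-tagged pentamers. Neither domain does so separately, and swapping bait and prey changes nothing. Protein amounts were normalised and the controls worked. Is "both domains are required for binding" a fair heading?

**Accepted answer:** So far you can only write that binding was not detected in that assay. A domain taken out of a homodimer may be negative both ways round and yet bind about as tightly as its parent in surface plasmon resonance (SPR). How commonly this happens is unknown, so measure both of yours.

Put about 150 response units of biotinylated tag on a streptavidin chip as the reference, with molar equivalents of each domain and the ectodomain in the other channels. Gel-filter the monomeric macrophage protein immediately before injecting it at roughly 0.1 to 10 times the ectodomain's KD. Subtract the reference and fit the plateaus against concentration C with R = Rmax × C / (KD + C).

If one domain reproducibly shows specific, saturable binding near the parent's affinity, your heading becomes "the main site lies in this domain". Dimerisation could still matter, because fragments might pair on the chip. If neither binds, even at higher density, examine folding and oligomeric state and try forced dimers. A site needing both domains remains possible.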